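Two maps show no binding, so the protein must be absent: that reading can be wrong. Antibody-based maps of proteins on DNA can miss occupied sites near transcription starts, possibly because other proteins obstruct capture, and related methods tend to miss them together. When results rest on one fallible step, their agreement cannot vouch for it.

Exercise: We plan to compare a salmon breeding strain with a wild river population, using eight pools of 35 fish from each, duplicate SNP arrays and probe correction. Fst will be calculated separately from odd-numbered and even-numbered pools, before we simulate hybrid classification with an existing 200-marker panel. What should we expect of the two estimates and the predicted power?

Solution: The two halves correspond to the two maps, and reading frequencies from mixed DNA is their common step. Expect close agreement. The analogy cannot give the direction of any error, but salmon pools tend to put Fst too high, probably in part because uncommon alleles go unrecorded. Limited evidence suggests a relative excess of roughly 5 to 15%, so both halves are likely to overpredict power.

Measure your own excess by genotyping some pools' fish individually and recalculating Fst against an unchanged comparison population. Move apparently fixed frequencies inward, initially to 0.025 and 0.975. Then shift both populations toward each other until panel Fst declines by at least that excess, and generate the simulated hybrids from the shifted values.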